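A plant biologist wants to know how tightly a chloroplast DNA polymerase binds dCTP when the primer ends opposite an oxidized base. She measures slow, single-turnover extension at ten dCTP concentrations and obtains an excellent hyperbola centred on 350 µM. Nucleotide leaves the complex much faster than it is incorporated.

**Has she established the net Kd?**

No, she has a Km. Binding could be severalfold to roughly tenfold tighter if, for instance, a weakly associating second dCTP accelerates catalysis.

**What should she measure next?**

She should titrate dCTP from far below 350 µM, using a fluorescent reporter of enzyme closure and a dideoxy primer, then compare blocked and normal primers by stopped-flow.

**Would disagreement prove that a second site exists?**

It would not, since that explanation has little direct support and blocking can change binding. She should fit fluorescence and extension simultaneously, invoking activation only after simpler mechanisms fail.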